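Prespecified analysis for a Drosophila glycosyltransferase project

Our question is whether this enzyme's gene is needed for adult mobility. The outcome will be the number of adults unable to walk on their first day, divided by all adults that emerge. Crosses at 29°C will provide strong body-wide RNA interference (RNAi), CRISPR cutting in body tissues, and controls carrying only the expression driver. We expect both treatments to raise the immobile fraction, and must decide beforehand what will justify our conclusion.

The primary comparison will use two independent, sequence-confirmed nulls, which inherit a disabled gene. The treatment crosses will be secondary because, in Drosophila, both methods leave adults stuck in food when directed at pkm, whose nulls lack that phenotype. We cannot tell in advance whether our gene shares this mismatch.

Nulls will be reared at 29°C alongside all crosses and their controls. Vials will be inverted before emergence so that immobile adults remain countable.

If the nulls appear normal, each reagent will be tested in null and wild-type backgrounds. For each background, we will subtract the immobile fraction of reagent-free siblings from that of reagent carriers, admitting only true nulls to the null counts. An excess persisting in nulls will identify an artifact of that reagent alone. Loss of the excess will suggest compensation or, for CRISPR, a side effect of cutting at sites absent from the null.

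We will declare a requirement only if the nulls are immobile, and then attempt rescue by restoring the gene. Otherwise, we will report it dispensable for mobility under these conditions.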